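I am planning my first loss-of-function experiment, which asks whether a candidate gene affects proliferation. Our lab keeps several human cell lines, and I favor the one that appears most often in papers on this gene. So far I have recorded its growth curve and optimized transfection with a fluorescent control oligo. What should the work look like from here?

Let expression choose the line. Appearing in papers does not guarantee that it contains your transcript, and siRNA against an absent target can still slow growth through off-target effects.

1. For each available line, download untreated or vehicle samples from several RNA-seq studies on other subjects. These were not selected for any result about your gene.
2. Calculate 1,000,000 × the gene's value / the protein-coding total. Repeat for TBP, a modestly expressed reference that should be readily detected.
3. Set aside lines that repeatedly fall below about one part per million, even if a paper reports a knockdown in them.
4. Run intron-spanning qPCR on your stocks with positive, no-template and no-reverse-transcriptase controls. A raw Ct in the mid-thirties, or roughly five or more cycles after TBP, is a warning. Confirm protein with a validated antibody.

Make clear expression the requirement for going further. Convincing evidence from your own cultures outranks the public tables. Once a line qualifies, look for protein loss, matching effects from independent siRNAs, and rescue by a resistant construct.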